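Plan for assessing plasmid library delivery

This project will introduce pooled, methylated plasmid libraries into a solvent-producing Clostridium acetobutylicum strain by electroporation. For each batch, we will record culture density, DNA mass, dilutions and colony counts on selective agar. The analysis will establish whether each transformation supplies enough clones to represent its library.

Standard practice harvests at OD600 0.8–1.0 and washes once, which can leave too few transformants to cover a library. Our batches will instead be collected in early exponential phase, at OD600 0.2–0.25, from fivefold larger cultures, and washed twice in chilled anaerobic buffer. We will report colonies ÷ (µg DNA × fraction plated) and compare total transformants with library size. Because early harvest has not helped uniformly across laboratories, we will first compare several densities in our strain, holding final cell concentration and recovery time equal.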